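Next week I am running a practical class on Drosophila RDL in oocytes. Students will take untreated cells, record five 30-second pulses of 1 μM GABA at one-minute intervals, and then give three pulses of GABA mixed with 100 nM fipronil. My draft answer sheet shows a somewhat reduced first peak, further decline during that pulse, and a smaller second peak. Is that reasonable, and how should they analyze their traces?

Your sketch is reasonable. An enlarged first response is a concern when lotilaner reaches unexposed fly RDL together with low GABA, and it is worth testing for with related isoxazolines. Your drug is fipronil, which inhibits from the first pulse under these conditions, so the ordinary picture of developing block applies.

Keep the protocol as written. As a rough guide for the answer sheet, draw the first peak at about four-fifths of control, let the current fall to about half of control by 30 seconds, and put the second peak near a third. Tell students that individual cells will vary.

Have them confirm that the baseline is stable and then measure the peak and end-of-pulse current for each application. They should calculate the percentage remaining as 100 × test current / corresponding current in the fifth control pulse, and subtract that from 100 to obtain inhibition. They can then plot the values against pulse number and read the decline as block building with exposure.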